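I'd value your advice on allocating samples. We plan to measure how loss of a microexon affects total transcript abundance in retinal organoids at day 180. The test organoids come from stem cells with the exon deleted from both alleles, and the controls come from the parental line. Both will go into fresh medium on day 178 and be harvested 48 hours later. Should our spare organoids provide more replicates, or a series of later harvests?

Use them for replicates. A lone harvest two days into an experiment does resemble a known trap, in which a change that is still gathering pace gets recorded as negligible. With a low dose of splice-blocking morpholino, skipping in mature organoids can take weeks to accumulate, and the answer is to wait and redose.

That trap requires a recently started treatment whose effect has yet to arrive. Your cells have lacked the exon since before differentiation, so no transcript has ever contained it, and the medium change starts no such clock. Harvest on day 180 as planned, spread the replicates over independent differentiations, and compare the lines by quantitative PCR across exons that both retain.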